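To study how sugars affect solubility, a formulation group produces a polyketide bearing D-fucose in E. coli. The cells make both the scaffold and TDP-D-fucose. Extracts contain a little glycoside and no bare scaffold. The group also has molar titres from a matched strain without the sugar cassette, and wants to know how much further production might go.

Glycoside titre equals total scaffold output times the fraction glycosylated. Finding no bare scaffold fixes the second factor near one, but the cassette may have slashed the first. Isolate that factor using molar titres: R = (glycoside + bare scaffold)/(scaffold without the cassette). Recovering the loss would give roughly 1/R-fold more product.

If R is very small, delete rmlC, wecDE and vioAB where present, keeping rmlA and rmlB, to spare the shared TDP-sugar precursor. Tenfold gains are possible with desosamine but uncertain for fucose, so check glycoside titre against the parent.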